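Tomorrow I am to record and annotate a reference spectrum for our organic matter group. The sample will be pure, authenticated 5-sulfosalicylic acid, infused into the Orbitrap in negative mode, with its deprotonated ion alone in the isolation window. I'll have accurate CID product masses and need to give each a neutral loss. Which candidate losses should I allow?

The usual approach allows only losses that fit the precursor formula, and its weakness is that it discards anything that might show the formula to be wrong. That matters for unknowns in terrestrial dissolved organic matter, where some CHNOS assignments, CHOS especially, match losses with P, Cl or F. There isn't much evidence yet, and nobody has settled whether buried ions, faulty assignments or accidental matches lie behind it.

My compound is also CHOS, but it is an authenticated standard and the only ion being isolated. Its composition is known before I measure anything. It cannot lose phosphorus or a halogen, so a numerical match to such a loss would give me no reason to doubt the formula.

I'll check the mass calibration, subtract each product m/z from the precursor m/z, and consider only combinations of C, H, O and S within the ion's atom counts. Any peak that doesn't fit can stay unannotated. The normal formula filter is right for this spectrum, and I'll apply it from the start.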